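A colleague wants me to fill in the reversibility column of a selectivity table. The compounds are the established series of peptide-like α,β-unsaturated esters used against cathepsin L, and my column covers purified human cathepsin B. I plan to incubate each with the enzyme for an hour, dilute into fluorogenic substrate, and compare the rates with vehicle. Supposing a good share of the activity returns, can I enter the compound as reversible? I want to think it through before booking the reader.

A hurried "reversible" would be wrong if the activity that returns after an hour stopped returning after longer contact. That happens with some of these esters on cathepsin L, where inhibition is in place within 30 minutes but recovery dwindles to almost nothing by 12 hours. For that enzyme I would need a short and a long preincubation, with further tests for any decline.

My enzyme is cathepsin B, however, and the delay belongs to the pairing of compound and enzyme. With this series, cathepsin B regains from roughly a third to all of its activity even after 12 hours. Substantial recovery here means what it appears to mean, so my ordinary plan will do.

First, I will incubate concentrated enzyme for an hour with enough ester to suppress it, choosing a concentration that will inhibit little once diluted. I should confirm the suppression, since activity cannot be said to return if it never left.

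Second, I will keep a vehicle tube for the same hour, with the same solvent content, along with one known reversible and one known irreversible inhibitor. Those will show me what release and its absence look like on my plate.

Third, I will dilute everything 100-fold into substrate at about five times its Km for cathepsin B. I will look for traces curving upward and keep reading until their slopes stop changing.

Fourth, I will divide each final slope by the vehicle slope and write the result down with the enzyme's name and the preincubation time. That should keep anyone from carrying my entry across to cathepsin L.

I will book the reader for the one-hour assay and enter each ester that gives substantial recovery as reversible against cathepsin B.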